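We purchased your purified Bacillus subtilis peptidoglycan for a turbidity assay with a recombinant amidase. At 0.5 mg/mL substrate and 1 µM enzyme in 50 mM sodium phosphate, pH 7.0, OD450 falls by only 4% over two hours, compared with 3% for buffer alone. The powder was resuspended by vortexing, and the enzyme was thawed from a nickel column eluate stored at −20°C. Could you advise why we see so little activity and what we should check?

A 1% difference from buffer is effectively no activity. My best bet is that the enzyme has suffered in storage or needs different conditions, but first check the substrate with 50 µg/mL hen lysozyme in your current buffer. Turbidity should fall substantially within 30 to 60 minutes. If it does not, try a fresh suspension, and send us the lot number and traces if that also fails.

If lysozyme works, start with the enzyme preparation. Freezing in imidazole eluate often causes aggregation, so spin a thawed sample and check the supernatant by SDS-PAGE. Ideally, purify a fresh batch, desalt it immediately into 25 mM HEPES, pH 7.5, with 150 mM NaCl, and assay it unfrozen. Store the remainder in single-use aliquots with 10% glycerol at −80°C.

Next, consider the buffer. Many amidases need zinc, which can be lost during purification, and phosphate can precipitate added zinc. Compare 0, 10 and 100 µM ZnCl2 in 20 mM HEPES, then screen pH 5.5 to 8.5 in suitable buffers with 0 to 150 mM NaCl. If yours has a catalytic cysteine, as CHAP enzymes do, try 1 mM DTT instead of zinc.

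The enzyme may also need a different substrate or a partner. B. subtilis peptidoglycan has direct meso-diaminopimelate cross-links, which may not suit an enzyme from a staphylococcus or streptococcus. Some amidases require teichoic acids, E. coli AmiA, AmiB and AmiC need activators, and AmpD acts on soluble fragments. Walls from the enzyme's source organism or phage host are a useful comparison.

For the next run, sonicate the suspension briefly, since vortexing leaves clumps. Start at an OD450 of about 0.6 to 0.8, use 1 and 5 µM enzyme at 30 to 37°C, and shake before each reading. If turbidity remains flat, digest overnight and look for released peptides by LC-MS, or new amino groups with FDNB, because cleavage can occur without much clearing.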